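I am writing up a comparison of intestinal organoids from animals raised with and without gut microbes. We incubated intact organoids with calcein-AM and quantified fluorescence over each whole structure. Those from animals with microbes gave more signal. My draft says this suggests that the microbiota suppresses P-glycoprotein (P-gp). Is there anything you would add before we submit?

First replace that claim with: "Organoids from colonized animals were brighter, but this measurement cannot separate dye hydrolysis from efflux."

Microbes can boost both P-gp and the carboxylesterases that turn calcein-AM fluorescent, sometimes the enzymes far more. A better-pumping organoid may therefore shine more. Conventional apical-in organoids also deliver exported substrate to their own lumen, within your outline. Even the sign of the P-gp difference remains unknown.

To make a functional claim, add a transport experiment. Prepare polarized, barrier-tested monolayers on inserts from individual animals. Follow digoxin, which requires no activation, in both directions with and without tariquidar. Divide each linear rate by membrane area and starting donor concentration, then divide basolateral-to-apical permeability by its reverse. Compare how far inhibition pulls this ratio toward one in each group, and check agreement with apical P-gp staining.

Offer esterase induction only as a possibility, since direct support is thin. You can examine it through expression in your own cultures and initial calcein-AM cleavage rates in protein-matched lysates.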